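Staining fat droplets in the larval fly gut is meant to reveal whether fat export has been blocked. When the trafficking protein dynamin is inhibited, droplets abound at six hours but are scarce after a day, possibly because uptake eventually suffers as well.

Chromatography of a bacterial culture is meant to identify its pigment's precursor. For the brown pigment pyomelanin, that precursor is plentiful at first colour and almost absent later, probably having oxidised. Both methods seek something that accumulates only temporarily.

**Worked case.**

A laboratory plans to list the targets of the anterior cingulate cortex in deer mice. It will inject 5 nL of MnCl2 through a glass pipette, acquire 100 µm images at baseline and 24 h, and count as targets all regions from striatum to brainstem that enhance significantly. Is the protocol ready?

Absence at one endpoint is being taken as absence throughout, although turnover can remove an early rise. Regional manganese may behave like the droplets or the precursor, in which case real targets would drop off the list.

The protocol needs a pilot. In laboratory mice, remote targets need not enhance late: the locus coeruleus brightens by 6 h and wanes by 24 h, probably as the cortical supply gives out. Meanwhile the closer globus pallidus and substantia nigra strengthen, possibly through relays. To learn whether deer mice do likewise, add scans at 30 min, 2 h and 6 h in a few animals. If any region fades, retain an early scan alongside the 24 h one.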